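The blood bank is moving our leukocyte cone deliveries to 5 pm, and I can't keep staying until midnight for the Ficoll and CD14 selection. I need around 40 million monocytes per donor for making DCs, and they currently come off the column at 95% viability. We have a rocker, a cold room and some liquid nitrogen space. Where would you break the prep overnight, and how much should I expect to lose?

I'd break before the Ficoll and hold the unprocessed cone overnight at room temperature. As a planning figure, allow for 10 to 25% fewer monocytes, with viability around 90% or better. A cone commonly gives 100 million or more, so 40 million should be comfortable.

1. On arrival, leave the cone sealed at 18 to 22°C, rocking gently if convenient. Avoid the cold room, since chilling encourages platelet clumping and worsens separation.
2. Start first thing, ideally within 24 hours of collection, so ask when the donors are bled.
3. Dilute about fourfold in PBS with 2 mM EDTA and run room-temperature Ficoll. Add a couple of 200 g, ten-minute washes to remove platelets.
4. Filter before the column and check CD14 purity, because older blood carries more granulocytes into the interface.

If the cones are already a day old, do the Ficoll that evening, which takes about 90 minutes, and keep the PBMCs in serum-containing medium in polypropylene at 4°C for morning selection. Freezing PBMCs in 10% DMSO suits batching donors, but allow for losing 30 to 50% of the monocytes.

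Before switching, split two or three cones between immediate and overnight processing and compare DC yield and your usual cytokine response, which can shift even when viability holds.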